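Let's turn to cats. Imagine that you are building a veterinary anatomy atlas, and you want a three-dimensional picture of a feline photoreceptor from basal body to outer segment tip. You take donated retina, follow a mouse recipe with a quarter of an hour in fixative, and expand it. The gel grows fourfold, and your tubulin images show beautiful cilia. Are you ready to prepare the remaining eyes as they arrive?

You aren't, because you have yet to look at the outer segment membranes. In dog retina, such brief fixation spares the cilium while leaving the outer segment ragged and swollen. The remedy there is to fix the eyecup for three hours in four percent paraformaldehyde, then twenty-four hours in two percent.

Your instinct will be that all this crosslinking must stop the tissue from expanding. Yet with ninety minutes of SDS denaturation at ninety-five degrees Celsius, it still grows about fourfold, and centrin and CEP290 stay where they belong.

Will that hold for cats? The evidence is slim even for dogs, so you must check. Give one eye each schedule and sample matching regions. Label rhodopsin and cone arrestin, and compare the shapes with an unexpanded section. Then, as a separate question, divide final gel diameter by initial diameter and compare cilium widths between preparations. Make sure your weaker antibodies remain visible, too. Choose the schedule that passes all these checks, because a gel can enlarge a ruined cell perfectly well.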